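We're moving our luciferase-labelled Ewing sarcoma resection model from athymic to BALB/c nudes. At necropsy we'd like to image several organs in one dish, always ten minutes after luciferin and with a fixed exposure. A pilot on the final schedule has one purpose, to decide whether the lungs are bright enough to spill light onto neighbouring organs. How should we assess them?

Best answer: Signal drift after luciferin is the usual concern, but your fixed timing covers that. The strain switch raises another, because light reveals deposits only once they've grown sufficiently, so small ones go uncounted. BALB/c nudes can have dark lungs despite roughly 60% histological incidence, probably through slower growth. Results vary between labs, so anyone measuring incidence should check, and score and power on histology.

However, that error requires treating darkness as absence of disease, and your question is about the light itself. A deposit too faint to register won't illuminate its neighbour, so finding it couldn't change your decision.

Just image the pilot lungs alone at your intended settings, and measure where the other organs would sit. If those positions stay at background, share the dish. Otherwise, image the lungs separately.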